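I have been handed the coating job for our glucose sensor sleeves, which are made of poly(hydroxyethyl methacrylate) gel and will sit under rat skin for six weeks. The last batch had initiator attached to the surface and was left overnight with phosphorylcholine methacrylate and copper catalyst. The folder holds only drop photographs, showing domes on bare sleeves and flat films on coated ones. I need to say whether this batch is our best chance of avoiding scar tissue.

A contact angle cannot tell me whether a surface is smooth. With initiator only on the gel, these chains may have grown micrometres thick, and such a layer can wet perfectly while roughening the sleeve and attracting far more scar than bare gel.

So I need optical profilometry first, with identical settings for coated and bare sleeves. If roughness has risen severalfold, I will remake them with sacrificial initiator dissolved in the bath. Chain length is roughly conversion × [monomer]/[free initiator], so 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate should cap it near ten units. I can get conversion from the loss of vinyl NMR signal against an internal standard.

I should warn everyone that good sleeves will wet much like bare ones. I will pass them if they show surface phosphorus and no added roughness.

The supporting evidence comes from one site in mice, and roughness is only the likely cause. Our rats therefore need bare controls, scored alongside the coated sleeves for capsule frequency, thickness, and collagen per area.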